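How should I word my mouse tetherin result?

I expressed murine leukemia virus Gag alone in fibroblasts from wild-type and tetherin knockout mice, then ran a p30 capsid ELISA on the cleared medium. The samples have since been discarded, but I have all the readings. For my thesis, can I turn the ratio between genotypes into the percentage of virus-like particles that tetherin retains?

Best answer: No. Report the fold change in supernatant p30, adding that the particle effect is probably at least that large. When particles stay tethered, the antigen left in the medium may be mostly soluble, so an apparent 5–8-fold effect could really be about 20–40-fold. That range comes from limited HIV-1 evidence, varies among labs and cannot serve as a correction factor. Check with fresh cultures: ultracentrifuge equal volumes through 20% sucrose, confirm that the fractions add up to the input, and compare pellet p30 per unit of cellular Gag.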